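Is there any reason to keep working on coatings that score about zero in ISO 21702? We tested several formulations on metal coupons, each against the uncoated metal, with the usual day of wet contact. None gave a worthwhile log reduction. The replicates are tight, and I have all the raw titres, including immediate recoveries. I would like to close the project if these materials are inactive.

Look at your uncoated titres first. If they dropped well over one log from the immediate recovery, or approach the detection limit, the metal may be hiding active coatings by removing virus itself. Check the standard's minimum control recovery too.

In that event, rerun with three or more empty sterile plastic dishes given identical inoculum, film, time and recovery. Call the mean log₁₀ titres per cm² U₀ for baseline, P for plastic, U for uncoated and C for coated. Then U₀ − P is ordinary decay, while P − U is the metal's effect, which can reach several logs even on stainless steel. Report the standard U − C together with P − C, marked as a nonstandard measure of the whole article. If P and U both collapse, shorten the exposure.

If U sits far below P, try drying 75 µL on 2.5 cm squares and plastic, uncovered in a safety cabinet for around three hours. Recover and titrate, and attribute U − C to a coating only when U stays near P.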